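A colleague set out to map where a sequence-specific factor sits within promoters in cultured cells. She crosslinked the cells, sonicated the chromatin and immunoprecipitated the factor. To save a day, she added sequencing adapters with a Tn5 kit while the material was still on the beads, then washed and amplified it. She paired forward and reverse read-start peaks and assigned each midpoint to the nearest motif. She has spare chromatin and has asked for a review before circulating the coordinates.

The adapters went in on the beads, so these read starts mark Tn5 insertions instead of sonication breakpoints. Peak pairing assumes that forward ends lie left of the crosslink and reverse ends lie right. Tagmentation can place both on either side, probably because cut pieces stay attached during washing. It also tends to favor long molecules, so resolution can be worse than with ordinary ChIP-seq. Extra enzyme is unlikely to help much.

She should repeat the immunoprecipitation from short-sheared chromatin, elute, reverse crosslinks and purify. She should then end-repair, A-tail, ligate adapters with T4 DNA ligase and index, keeping short inserts. Midpoints between strand modes then become meaningful, within a tolerance set by motif distances and replicates.

Few factors have been examined, so she should check both libraries around strong, isolated motifs, using 200 bp and 2 kb windows. The background-subtracted share of ends that are forward-left or reverse-right approaches 1 for clean separation and 0.5 for complete mixing. If her current data are mixed, she can still report enriched regions, or fragment-coverage summits with measured error.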